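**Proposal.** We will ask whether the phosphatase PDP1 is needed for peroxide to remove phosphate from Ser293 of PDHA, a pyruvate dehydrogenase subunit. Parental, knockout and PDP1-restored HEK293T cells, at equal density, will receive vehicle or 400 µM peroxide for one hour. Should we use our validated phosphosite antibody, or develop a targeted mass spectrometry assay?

**Review.** Off-target editing would ordinarily concern me, but the restored line covers it.

Both options read a regulatory switch, and switches give too rosy a picture of output when something downstream is broken. Peroxide can inhibit this complex despite dephosphorylation, by oxidising three cysteines on its DLAT subunit. The evidence across labs is mixed, and anyone claiming activation should verify it directly.

That error, however, requires a conclusion about activity. Yours concerns which phosphatase removes a phosphate, so the mark is itself the outcome, however slowly the complex runs.

Use the antibody, since one known site hardly justifies a new assay. Lyse with phosphatase inhibitors, normalise phospho-Ser293 to total PDHA, and compare each line with its own vehicle control.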